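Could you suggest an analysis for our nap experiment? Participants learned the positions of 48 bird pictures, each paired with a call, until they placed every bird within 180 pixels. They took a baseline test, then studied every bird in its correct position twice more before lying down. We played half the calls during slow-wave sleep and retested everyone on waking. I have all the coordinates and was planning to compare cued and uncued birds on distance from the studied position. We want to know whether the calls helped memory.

Your planned score is the right one. Distance from the studied position can mislead when loose training leaves people with their own slightly wrong locations and nothing corrects these before cueing. A cue may then preserve the wrong location, and movement away from the baseline placement becomes the better measure of stabilization.

Your participants, however, studied the correct positions twice after baseline. They had the chance to update their memories, so the baseline placements no longer tell you what they took into the nap. Someone who learned from those viewings would move a bird toward its target, and a score anchored to baseline would count that improvement as forgetting.

Go ahead as follows.

1. Specify final error as the primary outcome before looking at the conditions. For each bird, calculate sqrt((x2 − xs)² + (y2 − ys)²), where (x2, y2) is the placement after the nap and (xs, ys) is the studied position.

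2. Check that cued and uncued birds had similar baseline errors and equal viewing time. Baseline error can serve as a prespecified covariate for item difficulty. Bear in mind that change from baseline includes the effect of the extra study.

3. Average final error separately for each participant's cued and uncued birds, and subtract the cued mean from the uncued mean.

4. Test those differences against zero with a one-sample t test, and report the mean and confidence interval. Positive values mean that the calls benefited accuracy.

5. Examine wild guesses by fitting a mixture of a two-dimensional Gaussian centered on the studied position and a uniform density of 1/screen area. Pool participants if the fits are unstable. Count a bird as remembered when the Gaussian is more probable, and compare those rates between conditions.

For completeness, report the distance between baseline and final placements too, explaining that it mixes correction with forgetting. Base your conclusion on accuracy.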